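An enhancer-trap Gal4 driver is an insertion in the Drosophila genome, and its chromosome can behave as a mutant in crosses. This matters whenever you combine a driver with a mutation, deficiency or second insertion.

The ovarian follicle stem cell driver 109-30-Gal4 is inserted in *sickie* (*sick*), although its name gives no hint of this. It fails to complement the lethal allele sick^NP0608, itself a Gal4 insertion. That failure has been reported only briefly, so survivors are not ruled out. Treating the driver as neutral predicts that one third of the adults from a cross of the two CyO-balanced stocks will carry both insertions and have straight wings. Expect few or none instead.

The simplest explanation is that the insertion impairs *sick*, but this isn't established. The two chromosomes could instead share a lethal mutation elsewhere. The expectation for these stocks is the same either way.

Whether other *sick* alleles, deficiencies or other drivers behave this way is open, so check any new combination before calculating yield.

1. Find the driver's host gene and see whether the other chromosome affects it. If the site is unknown, splinkerette PCR is a workable way to map it: digest genomic DNA with BstYI, ligate adaptors, run two rounds of PCR and sequence the product. Matching expression from an independent Gal4 insertion in that gene supports the assignment.
2. Test complementation for survival. For second-chromosome stocks, make a small cross of driver/CyO to mutant/CyO and count the wing classes. Full viability gives one third straight wings, and the chance of then seeing none among n adults is (2/3)^n. Score enough flies to make that chance small. Normal numbers don't show that the flies are fertile or otherwise normal, so examine them too.

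You may not need both chromosomes in one fly. To compare expression patterns, cross each driver separately to a reporter. To study loss of function, a workable route is RNAi, restricted with temperature-sensitive Gal80 or to marked clones, with the same driver in the controls.

For 109-30-Gal4 over sick^NP0608, plan on about zero adults and choose a design that doesn't need them. For other combinations, let the small cross decide. If about one third have straight wings, plan on the usual yield. If clearly fewer do, size the cross from the observed fraction, provided that the survivors are healthy. If none do, redesign it before setting up more vials.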